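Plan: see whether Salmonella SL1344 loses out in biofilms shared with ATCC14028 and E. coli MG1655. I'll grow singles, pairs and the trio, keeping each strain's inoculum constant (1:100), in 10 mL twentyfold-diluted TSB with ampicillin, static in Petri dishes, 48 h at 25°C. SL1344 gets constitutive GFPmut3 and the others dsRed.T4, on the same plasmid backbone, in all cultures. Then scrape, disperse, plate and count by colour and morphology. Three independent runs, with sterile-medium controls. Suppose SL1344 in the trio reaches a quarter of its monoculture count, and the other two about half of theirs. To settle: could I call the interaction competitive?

Let's start with what we would see without any interaction. Each strain has the same inoculum alone and in company, so each should reach its monoculture count in the trio. Instead we have a quarter, a half and a half. If the monoculture yields are similar, the trio totals about 1.25 monocultures, against three for independent growth.

What runs out? Twentyfold-diluted TSB supports very roughly a few hundred million cells per mL, and a 1:100 inoculum from a dense culture supplies a few tens of millions per strain. We therefore have about three or four doublings overall, and fewer in the trio, before shared nutrients become limiting. That fits easily within 48 hours, and depriving one another of food counts as competition.

Could unequal fluorescent protein costs produce the pattern? Each strain carries the same label in its own monoculture, so much of the cost is already in our baseline. A growth penalty can matter more in a mixture, but even a 5% difference over five doublings shifts relative abundance only about 1.2-fold. We would need roughly a 20% penalty to explain SL1344's twofold extra loss, which is large for the difference between two reporters on one backbone. Unequal burden also cannot make all three strains decline unless they are already affecting one another.

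We might also lose colour, because β-lactamase will clear the ampicillin and relax selection. With so few generations, however, even 1% plasmid loss per division leaves only a few percent unlabelled, in singles as well as mixtures. That is far short of a 50–75% fall.

So yes, we can call the interaction competitive: all three strains do worse together, and SL1344 suffers most. The pairs will show which partner contributes more, although these counts alone will not distinguish competition for nutrients or space from direct antagonism.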